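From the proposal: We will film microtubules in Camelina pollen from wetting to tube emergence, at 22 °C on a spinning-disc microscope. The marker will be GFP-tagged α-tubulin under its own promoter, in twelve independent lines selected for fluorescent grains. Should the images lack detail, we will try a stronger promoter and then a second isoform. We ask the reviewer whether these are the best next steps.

Review: An unlucky insertion site is the usual worry, but it would hardly explain poor images in twelve independent lines. My concern is that both fallbacks still label the building block of the structure you want to see. Such a label shines whether assembled or free, so filaments appear only when enough of it joins them to outshine the rest. Making more may simply brighten the background.

Your building block is tubulin, and an evenly glowing grain could be mistaken for one without microtubules. In Arabidopsis grains, tagged tubulins can stay diffuse where antibodies reveal arrays, even with pollen isoforms under native promoters in their own mutants. Strong expression reportedly fails too, as do EB1 fusions. Poor incorporation and a large soluble pool are both unproven explanations. Results differ between laboratories, and for Camelina this is only a suspicion, so test it by comparing live grains with anti-β-tubulin staining.

If the antibody shows filaments that GFP misses, try the MAP4 microtubule-binding domain, tagged at its N-terminus with mCherry and driven by LAT52. In Arabidopsis it labels grains and tubes, and moderate expression leaves pollen performance normal. Select a moderately bright line with filaments at both stages, make it homozygous, and reject it if it bundles more than stained wild-type pollen. Then confirm normal germination, tube growth rate and fertility in Camelina itself.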